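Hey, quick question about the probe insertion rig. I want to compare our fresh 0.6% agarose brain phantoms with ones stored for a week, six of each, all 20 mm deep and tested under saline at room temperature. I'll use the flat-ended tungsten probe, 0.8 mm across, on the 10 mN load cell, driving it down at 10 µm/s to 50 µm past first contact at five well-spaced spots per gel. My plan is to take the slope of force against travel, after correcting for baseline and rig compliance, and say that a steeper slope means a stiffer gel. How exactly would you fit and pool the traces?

Let me check the signal size first. For a flat punch, the slope is the diameter times E/(1 − ν²). Taking a modulus of roughly 10 kPa gives about 10 µN per micrometre, or 0.5 mN at full travel, which your cell should resolve comfortably. The gel is fifty probe radii deep, so the dish will add very little stiffness.

Could a slope steepen without the gel being stiffer? Buoyancy changes by less than a micronewton over this travel. The meniscus on the shaft pulls harder, but should be nearly steady and come out with the baseline. Agarose relaxes and loses water under load, but identical speed and depth make this a fair comparison of stiffness at that loading rate. Immersion also prevents drying during the test.

A real difference might be blurred by uncertain contact, except that a seated flat punch has constant area, so a contact error moves only the intercept. Seating does take some travel, about 14 µm for one degree of tilt, which argues for skipping the start of each trace.

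So I would fit a line to the submerged approach and subtract it, then convert travel to indentation by subtracting force times rig compliance. Fit force against indentation by ordinary least squares with a free intercept, using one window for all traces, say 20 to 45 µm, and check that the residuals show no remaining toe. Average the five slopes within each gel, since the gel is your independent unit. Compare the six fresh means with the six stored means using Welch's t test on their logarithms, and report the stored to fresh ratio with its 95% confidence interval, plotting all twelve values.

I'm confident you can go ahead as planned and read a steeper slope as a stiffer gel.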